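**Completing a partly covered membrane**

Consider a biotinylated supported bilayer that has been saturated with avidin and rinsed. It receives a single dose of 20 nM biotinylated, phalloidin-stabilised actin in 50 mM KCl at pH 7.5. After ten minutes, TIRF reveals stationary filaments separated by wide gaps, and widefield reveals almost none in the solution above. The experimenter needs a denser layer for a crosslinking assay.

Most people would add more actin, and here they would be right. Extra actin helps little when filaments cannot approach the linker, as when high salt screens avidin's attraction or low salt leaves native streptavidin repulsive. This chamber, however, pairs avidin with 50 mM KCl, and the filaments supplied have landed.

Keep the buffer and repeat the dose every ten minutes until density levels off. Then rinse with five to ten chamber volumes. As usual, use a biotin-blocked control to check that attachment depends on biotin.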